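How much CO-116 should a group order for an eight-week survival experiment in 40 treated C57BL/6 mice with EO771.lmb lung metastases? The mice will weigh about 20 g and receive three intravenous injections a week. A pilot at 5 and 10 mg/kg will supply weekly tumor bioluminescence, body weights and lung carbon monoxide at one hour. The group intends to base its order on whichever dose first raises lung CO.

The amount is 40 mice × 0.020 kg × 24 injections × dose, or 19.2 mg for each mg/kg. The order therefore depends on choosing the dose correctly.

A lung reading combines native CO with any remaining from the drug. Native levels differ between mice by 1–2 pmol/mg, which probably conceals a small addition. Whatever the cause, this prodrug can slow these tumors without a measurable one-hour rise, so the proposed rule could inflate the order or reject both doses.

Growth is the better bet. Give each dose a matched CO-depleted control. Assuming exponential growth, ln(signal) = a + b×day + c×treatment + d×day×treatment, where d is the treated growth rate minus the control rate. Fit this with generalized estimating equations, clustered by mouse. Agree in advance to take the lowest tolerated dose with a meaningful effect and a 95% confidence interval for d below zero.

Should 5 mg/kg qualify, order 19.2 × 5 = 96 mg plus a handling allowance, whether or not lung CO rises.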